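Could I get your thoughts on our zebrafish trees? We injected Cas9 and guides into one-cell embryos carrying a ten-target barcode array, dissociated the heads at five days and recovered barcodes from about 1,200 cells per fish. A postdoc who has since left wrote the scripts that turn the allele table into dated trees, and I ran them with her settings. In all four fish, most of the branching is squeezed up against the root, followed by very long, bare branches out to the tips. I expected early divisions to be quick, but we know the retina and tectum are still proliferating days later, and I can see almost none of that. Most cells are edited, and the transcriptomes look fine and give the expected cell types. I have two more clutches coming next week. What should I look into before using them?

My best bet is that your barcodes stopped recording early. Injected Cas9 and guides do most of their editing in the first several hours, so later retinal and tectal divisions leave no mark, even when most cells are edited. I'd check these in order:

1. Look for an early end to recording. Large groups of cells with identical barcodes spanning several cell types would support this. Intact targets suggest Cas9 or guides ran out, while few remaining targets suggest saturation. Injecting less helps saturation but won't extend Cas9 activity.

2. Read the dating settings. A constant editing rate over five days is inappropriate here, so restrict editing to an early window. Check whether identical barcodes are collapsed into one tip, which would create long, bare branches. If the scripts date a fixed clustering tree, such as UPGMA, with an editing model, misplaced cells may also push splits towards the root. That's less certain for your barcodes, so test it on a subset by inferring topology and dates together.

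3. Check the sampling fraction. Your 1,200 cells are a small part of a head, so you rarely catch recent sisters, and even correct trees would have long tips.

Next week, use part of one clutch to sequence barcodes from individual embryos at about 6, 12, 24 and 120 hours. An early plateau in editing would confirm the diagnosis.

Recording later divisions needs inducible Cas9 with transgenically expressed guides and reserved targets, as in scGESTALT. Without those lines, use the trees for early lineage relationships and measure late proliferation with EdU pulses.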